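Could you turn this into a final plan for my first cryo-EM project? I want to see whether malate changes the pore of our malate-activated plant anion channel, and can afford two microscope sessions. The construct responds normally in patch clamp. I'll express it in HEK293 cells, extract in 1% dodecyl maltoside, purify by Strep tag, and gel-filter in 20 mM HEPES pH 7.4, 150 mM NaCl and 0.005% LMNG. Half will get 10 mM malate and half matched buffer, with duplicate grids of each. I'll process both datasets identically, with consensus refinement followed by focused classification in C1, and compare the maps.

Your patch clamp result shows that the construct responds in a membrane under voltage, whereas your grids will hold it in detergent with no voltage. The main risk is that malate no longer shifts the channel's state under those conditions. Dodecyl maltoside can remove lipids needed for gating, and detergent or displaced lipid can lodge in the pore. You could then obtain two excellent, identical maps that say little about activation. I cannot tell how likely that is for your channel, and tightly bound lipids often survive extraction, so it does not justify rebuilding the purification in advance.

The other concerns are weaker. Your LMNG is about five times its critical micelle concentration, which should keep the protein soluble. Malate at 10 mM is reasonable if it matches your activating range, and splitting one preparation removes batch differences. Consensus refinement could bury a rare or asymmetric state, but focused classification in C1 already addresses that. Class proportions can wander between runs, so a modest population shift will be less persuasive than a resolved movement of the pore helices.

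What you can control is whether you discover an unresponsive preparation while you still have microscope time. Spending one session on each condition would reveal it only after both were gone.

Purify and freeze as planned, but collect both conditions in the first session and process them fully before using the second. If malate changes the pore or clearly shifts the classes, use the second session to extend that comparison on the duplicate grids. If well-resolved maps look the same, particularly with elongated density plugging both pores, use it instead for the same comparison in lipid nanodiscs. Should those also match, report that no change was detected at zero voltage, which leaves open what malate does in a polarized membrane.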